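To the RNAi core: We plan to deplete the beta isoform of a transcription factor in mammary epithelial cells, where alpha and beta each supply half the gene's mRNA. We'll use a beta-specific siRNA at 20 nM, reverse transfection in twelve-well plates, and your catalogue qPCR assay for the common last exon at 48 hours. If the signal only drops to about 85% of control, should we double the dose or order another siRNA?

Thanks for asking ahead. Both options infer the fate of one part from a total, which works only if the remainder is constant. When the parts come from a common, regulated source, one can increase as another declines, and the sum conceals both movements.

Your remainder is alpha. Although it lacks the target site, a beta siRNA can raise or lower it, and such shifts are frequent and repeatable. They tend to be smaller than the target's change, and their direction has to be found for each siRNA. Compensation has been suggested but not shown. For illustration, beta at 0.25 and alpha at 1.45 would give your 85%, as would beta at 0.70 with alpha unmoved. You might throw away a good reagent.

Our next step would be to rerun the same cDNA with separate alpha and beta assays. Their mean, relative to the non-targeting control, should approximate the common-exon result. Confirm this in three independent transfections, with an extra control transfection to show the noise.

If beta is well down, both absolutely and against alpha, keep the siRNA and describe its effect as a changed beta-to-alpha ratio, giving both levels. If beta has barely fallen, replace it. We recommend working up to four siRNAs in either case, and running all three assays on each, because alpha's response to one won't predict its response to the next.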